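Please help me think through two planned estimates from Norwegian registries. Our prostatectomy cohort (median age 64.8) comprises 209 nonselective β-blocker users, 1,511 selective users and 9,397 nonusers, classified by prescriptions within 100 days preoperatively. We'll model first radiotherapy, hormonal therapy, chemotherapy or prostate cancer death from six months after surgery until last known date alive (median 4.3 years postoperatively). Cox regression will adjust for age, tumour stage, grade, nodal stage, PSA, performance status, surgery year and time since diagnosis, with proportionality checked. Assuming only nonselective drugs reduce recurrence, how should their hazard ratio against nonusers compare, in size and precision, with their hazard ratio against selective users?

Let's imagine that our two estimates mislead us even though the proportionality checks pass, and ask what could have slipped through.

One candidate is who gets prescribed these drugs. Selective users have more cardiovascular disease than nonusers, so they might die sooner or be offered salvage treatment less readily. But all these men were fit for prostatectomy, their median age is about 65, and we adjust for performance status. Other deaths over four years should be few, and censoring them is appropriate for a cause-specific hazard. To erase a hazard ratio of, say, 0.70, selective users would need about 30% less treatment at the same recurrence rate. That seems unlikely, and comparing them with nonusers would show it.

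Another is counting planned postoperative treatment as recurrence. Starting at six months avoids most adjuvant therapy, with men already treated leaving the risk set. Exposure is fixed before surgery, so we create no immortal time either. Any remaining dilution should affect both comparisons similarly.

Now we can write up the precision. The variance of a log hazard ratio is roughly the sum of the reciprocal event counts. If, for illustration, 15% of comparators have events and the true ratio is 0.70, we get about 22 events in nonselective users, 227 in selective users and 1,410 in nonusers. The standard errors are then about 0.215 against nonusers and 0.223 against selective users. Those 22 events dominate both.

So we should expect about the same hazard ratio, below one, in both comparisons, with the interval against selective users only roughly 5% wider on the log scale, despite a sixfold smaller reference group. Our example gives about 0.46 to 1.07 and 0.45 to 1.08, so a real benefit could miss significance in both. Because they share the same 209 men, their agreement won't amount to independent replication.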